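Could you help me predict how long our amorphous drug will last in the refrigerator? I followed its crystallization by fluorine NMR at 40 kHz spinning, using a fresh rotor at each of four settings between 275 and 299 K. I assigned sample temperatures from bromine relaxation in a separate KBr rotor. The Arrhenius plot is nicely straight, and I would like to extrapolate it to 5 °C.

Verify the temperature axis before extrapolating. In this region, KBr T1 can stretch a span by half while following the controller perfectly. Your plot would stay straight, but the activation energy would be about a third too low, and that error enters the predicted lifetime exponentially. The two KBr thermometers, T1 and shift, can also be about 10 K apart. Not every laboratory sees this, so test your probe.

1. Reproduce all four settings with the original spinning and gas flows, recording both bromine T1 and shift.
2. Correct the shifts (ppm) for field drift and calculate kelvin temperatures as T_ref − (δ − δ_ref)/0.025. Take the reference while spinning slowly at a known temperature.
3. Repeat with neat methanol in a sealed rotor. Between 180 and 330 K, its hydroxyl–methyl separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ².
4. Examine absolute values and spans separately. Use methanol if another method confirms its span within 1–2 K.
5. Refit ln k against 1/T and evaluate it at 278 K, assuming the mechanism stays the same.

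Should no two scales agree, quote the range of lifetimes they predict.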